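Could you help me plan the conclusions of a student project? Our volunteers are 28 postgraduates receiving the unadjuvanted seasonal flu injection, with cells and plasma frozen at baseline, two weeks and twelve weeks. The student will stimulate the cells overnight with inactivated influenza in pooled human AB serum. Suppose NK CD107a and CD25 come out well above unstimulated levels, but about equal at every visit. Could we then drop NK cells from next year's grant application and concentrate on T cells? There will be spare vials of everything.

The usual reading is that level markers mean no NK effect, but this assay can give that pattern even when vaccination has had one. Influenza induces both markers in pooled adult serum before anyone is vaccinated, with support from serum IgG, and they hardly move afterward if the serum stays the same. Your grant decision needs separate answers about the cells and the antibodies.

1. Determine each volunteer's cytomegalovirus serostatus.
2. Thaw each person's visits together and rest the cells for 4–6 hours without cytokines.
3. Culture 200,000 cells per well for 18 hours in 10% AB serum from one lot, with and without antigen. Include anti-CD107a from the outset, add monensin and brefeldin A at 15 hours, and stain for IFN-γ and CD25.
4. For seropositive volunteers, add antigen-free wells containing 5 ng/ml IL-12 and 50 ng/ml IL-18. These can show enhancement that antigen largely misses.
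5. Separately, put baseline and two-week plasma on the same baseline cells for six hours, with and without split antigen, and read CD107a. This asks whether the antibodies changed.
6. Results are not uniform across labs, so begin with several volunteers in both assays. Include a protein G-depleted portion of your serum, expecting about 95% removal by anti-influenza ELISA. Continue if CD107a and CD25 fall while IFN-γ holds. If IFN-γ moves, keep visit comparisons within one medium, and if nothing falls, repeat the ELISA. If the two plasmas behave alike, vary timing and antigen form before calling that negative.
7. Run everyone, and compare background-subtracted IFN-γ at baseline and two weeks within each cytomegalovirus group. This is your key test of the cells. The average rise occurs mainly in seronegative people and wanes by twelve weeks, and many individuals never show it.

Decide whether NK cells stay in the application from the group IFN-γ changes and the paired plasma results.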